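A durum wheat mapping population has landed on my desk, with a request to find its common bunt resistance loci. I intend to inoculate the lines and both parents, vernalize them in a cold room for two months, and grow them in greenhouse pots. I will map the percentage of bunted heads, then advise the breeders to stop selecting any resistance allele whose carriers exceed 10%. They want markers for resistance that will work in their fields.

Pots alone could make me discard a useful allele. In wheat bunt, some major genes miss the cutoff indoors while meeting it outside, and a moderate field locus can escape detection, even when scores correlate well. Durum under my regime might do likewise. I will also sow the population and a susceptible control locally, with the same spore batch and similar plant numbers, map both sets, and compare each line's pass or fail. Alleles failing only in pots seem worth keeping, so I will combine them with other effective genes and repeat their field test.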